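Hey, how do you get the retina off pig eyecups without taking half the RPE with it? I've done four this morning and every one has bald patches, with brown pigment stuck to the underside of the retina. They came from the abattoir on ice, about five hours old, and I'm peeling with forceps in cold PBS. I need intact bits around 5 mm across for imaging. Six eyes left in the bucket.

Try warming them up. Cold tends to keep the retina stuck to the RPE, so peeling tears the pigmented cells, whereas warm saline without calcium or magnesium loosens the attachment. Test this on one eye and leave the other five on ice:

1. Cut around the eye a few millimetres behind the limbus, remove the front and lens, and ease out the vitreous, snipping it if it drags on the retina.
2. Fill the cup with calcium- and magnesium-free PBS at 37 °C and keep it warm for 15 to 20 minutes.
3. With the cup submerged, gently squirt buffer under the retinal edge using a plastic Pasteur pipette. Let the fluid do the lifting, and give it another ten minutes if it resists.
4. Snip the retina at the optic nerve head and float it away. A nearly clean underside means it worked.
5. Return the cup to buffer containing calcium, then cut your pieces with a 5 or 6 mm biopsy punch or a fresh blade. Leave the choroid and sclera on for support, hold only the edges, and keep the surface wet.

If pigment still comes away, cut 8 mm pieces from the next eye with the retina still on, warm those, and float each retina off separately before trimming. Small pieces need much less pulling. For stubborn ones, try about 1 mM EDTA for five to ten minutes, though it also loosens RPE junctions, so skip it if you're imaging those.

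If the RPE sloughs with just a gentle rinse, the tissue has probably deteriorated. Shorten the soak for the remaining eyes, and next time ask for fresher ones, removed before scalding and kept from direct contact with the ice.

Don't bin this morning's four if they've stayed wet, as you may find 5 mm between the bald patches. Check for an unbroken cobblestone pattern under the microscope, since brown choroid can pass for RPE by eye.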